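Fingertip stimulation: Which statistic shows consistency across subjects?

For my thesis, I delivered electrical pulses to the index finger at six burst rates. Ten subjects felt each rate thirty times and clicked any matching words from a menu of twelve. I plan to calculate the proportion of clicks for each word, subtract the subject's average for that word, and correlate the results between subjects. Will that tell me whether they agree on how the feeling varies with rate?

Best answer: You could end up reporting that subjects disagree when they actually notice the same changes. Imagine that faster bursts make one subject click "vibrating" and another click "fizzing." Each has a rising column where the other has a flat one. Subtracting averages only shifts those columns up or down, so the correlation stays poor.

Give each subject a set of distances between rates instead. Treat their twelve proportions at one rate as the coordinates of a point. Find the Euclidean distance between every two points, which is the square root of the summed squared coordinate differences. Your six rates yield fifteen distances per subject, counting each pair once and never pairing a rate with itself. Now run Pearson correlations between subjects on those fifteen numbers and average them. A jump in "vibrating" and an equal jump in "fizzing" now count alike.

Keep a word-level correlation to describe vocabulary overlap. Also regress the distances on rate differences, because subjects might simply be agreeing that faster bursts feel stronger.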